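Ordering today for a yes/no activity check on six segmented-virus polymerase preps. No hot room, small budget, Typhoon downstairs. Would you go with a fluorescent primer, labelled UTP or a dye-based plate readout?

I'd order the fluorescent primer. It's cheap, keeps well frozen, and shows product length on a denaturing gel, which helps separate real extension from contaminating activity. Choose an HPLC-purified RNA with 5′ Cy5 if the Typhoon has a red laser, or FAM otherwise.

If a structure is available, end the primer opposite the template base in the incoming nucleotide (+1) site. Otherwise, compare overlaps of two and three bases with the template's 3′ end. In some polymerases, pairing past +1 can make a good prep look dead, probably because the NTP matching that base outcompetes the primer.

Order unlabelled 5′ and 3′ promoter strands matched to each virus, and check whether one primer can serve several. Start with 10 µL containing 0.5 µM polymerase, 0.5 µM of each strand, 0.25 µM primer, 0.5 mM each NTP and 5 mM magnesium, at pH 7.5 and about 100 mM salt. Bind the 5′ strand first, then incubate the complete reaction for an hour at 30 °C.

Stop with formamide and EDTA, heat, run on a 20% urea gel and scan it wet. Use Orange G for tracking, since the blue dyes fluoresce in the Cy5 channel. Include no-enzyme and no-NTP lanes, plus an active-site mutant and known active prep if available. Retry negatives with 1 mM manganese and more primer before calling them dead.

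Fluorescent UTP is the fallback if your enzymes initiate de novo but reject the primer, though the bulky analogue may be incorporated poorly. A plate dye becomes worthwhile for hundreds of samples with a strong enzyme, but short products and background from promoter RNA make it a poor first check.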